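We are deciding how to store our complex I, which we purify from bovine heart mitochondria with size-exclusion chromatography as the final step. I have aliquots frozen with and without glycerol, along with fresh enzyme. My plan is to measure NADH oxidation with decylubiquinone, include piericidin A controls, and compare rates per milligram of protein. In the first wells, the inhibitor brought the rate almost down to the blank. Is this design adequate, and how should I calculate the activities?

An NADH oxidation rate includes every enzyme in the sample that can pass electrons from NADH to the quinone. That matters in organisms such as Yarrowia, whose piericidin-insensitive alternative dehydrogenase, NDH2, can co-purify with complex I and make deamino-NADH necessary. Your enzyme comes from cattle, and mammals lack NDH2, so go ahead with NADH as planned.

Use 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C. Add enzyme to 0.5 µg/mL and decylubiquinone to 200 µM, with and without 1 µM piericidin A, then start with 200 µM NADH. Put replicate wells of fresh and stored material on the same plate, and match the final glycerol concentration.

Fit the straight portion of A340 minus A380. Divide the absolute slope per minute by the product of 4.81 mM⁻¹ cm⁻¹, the path length in cm and the enzyme concentration in mg/mL to obtain µmol/min/mg. Treat the small inhibited rate as ordinary background, and choose the storage condition that retains the most piericidin-sensitive activity.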